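Dear student,

Checks that rest on one support fall together when it gives way.

To locate the end of a phage genome, sequencers look for stacked read edges and a step in read depth. Both can land inside the true end, for reasons unknown, because both derive from one DNA library. Libraries prepared the same way can repeat the mistake.

Likewise, a yeast growing beside a killer strain may show no clear zone, no death stain and no drop in colonies, yet respond by elongating. Three assays have asked only whether it was harmed. In each case, several answers amount to one. Keep that in mind for your schedule.

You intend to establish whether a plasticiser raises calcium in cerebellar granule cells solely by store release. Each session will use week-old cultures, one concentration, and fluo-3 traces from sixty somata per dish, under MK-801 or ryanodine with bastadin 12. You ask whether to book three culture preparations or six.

Six would give you a more precise view of the same compartment. Your somata are the single library, and calcium entering elsewhere is the elongation that nobody scores. The somatic rise can survive MK-801 and disappear with store blockade although NMDA receptors are admitting substantial calcium, probably along neurites. "Solely stores" could be reproducible and false.

Broaden each preparation before settling the number. Schedule several concentrations, and save fields that let you measure neurites and total cellular area as well as somata. Reserve sister wells for ten-minute ⁴⁵Ca uptake, with and without blockers. Include each blocker alone, since MK-801 can halve basal uptake. Then use the variation in evoked uptake between preparations to decide how many you need.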